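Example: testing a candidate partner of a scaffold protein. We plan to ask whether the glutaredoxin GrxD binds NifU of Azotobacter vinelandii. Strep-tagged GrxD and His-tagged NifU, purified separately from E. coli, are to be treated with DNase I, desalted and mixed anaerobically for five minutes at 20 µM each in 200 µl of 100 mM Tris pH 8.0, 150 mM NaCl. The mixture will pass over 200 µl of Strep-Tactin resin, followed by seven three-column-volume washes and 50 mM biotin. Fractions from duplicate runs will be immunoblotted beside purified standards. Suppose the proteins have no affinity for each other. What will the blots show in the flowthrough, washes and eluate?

Let's start with what goes on the column. We have 4 nmol of each protein, roughly 50 µg of GrxD and 130 µg of NifU. That amount of GrxD is comfortably within the capacity of 200 µl of Strep-Tactin, and Tris at pH 8 with 150 mM salt suits binding.

Now we ask whether anything could retain NifU without a real interaction. Its His tag has no particular affinity for Strep-Tactin, and NifU is not biotinylated. Nucleic acid could bridge two proteins, but both would have to bind it, and purification and DNase treatment make that unlikely. Desalting removes small molecules, including the desthiobiotin or biotin from the GrxD purification that could otherwise hinder capture.

Both proteins have reactive cysteines and can carry iron-sulfur clusters, so we should also consider disulfide links or aggregation. To mislead us, these would have to trap a visible share of NifU and then release it with biotin. Five anaerobic minutes at 20 µM offer little opportunity, and precipitated protein would mostly stay on the resin because biotin is a gentle, specific eluent. A NifU-only run would check for any stickiness.

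Finally, we have the washes, which total 4.2 ml, or 21 column volumes. That is ample to clear unbound NifU below ordinary blot detection. Because Strep-tag binding is reversible, such long washing may leach some GrxD, especially from conventional Strep-Tactin, but we should retain enough for a clear eluate band.

We therefore expect NifU in the flowthrough and first wash or two, fading to nothing in the later washes. The first wash may hold much of it, since the sample is only one bed volume. GrxD should be faint or absent in the flowthrough and washes, then strong in the biotin eluate, with no appreciable NifU beside it.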